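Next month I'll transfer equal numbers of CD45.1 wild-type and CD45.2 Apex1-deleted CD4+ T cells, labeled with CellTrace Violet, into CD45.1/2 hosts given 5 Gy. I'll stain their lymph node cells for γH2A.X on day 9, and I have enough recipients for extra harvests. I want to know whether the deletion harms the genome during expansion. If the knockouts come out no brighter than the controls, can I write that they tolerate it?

Proliferating wild-type CD4+ cells are strongly γH2A.X-positive even when healthy, so your controls set a high baseline. In lymph nodes, Apex1-deleted cells can fall below it while accumulating lesions and undergoing more apoptosis. Staining that is no brighter than control therefore cannot show tolerance.

Transfer 1 million cells of each genotype, and use your extra recipients on day 5. Sort each genotype into undivided cells, cells with 1–2 divisions and cells with more than 2. Quantify abasic sites with an aldehyde-reactive probe, comparing within each host. Expect up to a few thousand per million base pairs in dividing knockouts and barely any in controls. Stain separate aliquots for cleaved caspase-3 and annexin V.

Other groups' γH2A.X results are mixed, so see which way yours go on days 5 and 9. Include naive and activated wild-type controls, and compare live cells overall and matched for division and DNA content.

If abasic sites are elevated, write that the deletion damages the genome, however faint the staining is.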